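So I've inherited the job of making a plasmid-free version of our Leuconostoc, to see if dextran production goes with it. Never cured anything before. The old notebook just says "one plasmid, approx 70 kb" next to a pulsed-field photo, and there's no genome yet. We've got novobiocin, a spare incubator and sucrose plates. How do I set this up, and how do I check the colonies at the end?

I'd passage it in sublethal novobiocin with mild heat, then screen by PCR. First freeze the parent and send it for long-read sequencing, which gives you primers and may answer the question, since dextransucrase genes are often chromosomal. Run an S1 pulsed-field gel too, because uncut circles don't run true to size and small plasmids are easily missed. Treat "one plasmid" as a minimum until the sequence is back, since a large circle can stay in the well untreated and land on a similarly sized plasmid's band after S1.

- Find the dose in glucose MRS broth, using twofold novobiocin steps from about 0.125 to 64 µg/mL. Take the highest that still allows visible growth.
- Find the warmest temperature it tolerates, often 35 to 37 °C. Set up drug alone, heat alone, both together and an untreated control at 25 to 30 °C. The combination may need less drug.
- Transfer 1:100 every day or two for five to ten passages, keeping three independent lines and freezing samples as you go.
- Every few passages, plate on drug-free MRS and patch 100 to 200 colonies onto MRS and 5% sucrose plates. Score slime at about 25 °C, since heat itself suppresses dextran production.

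Pick colonies regardless of sliminess, or you'll miss cured ones that still make dextran. Test them by colony PCR for two separate targets on each plasmid in the assembly, including the replication gene, plus a chromosomal control. Work from the MRS patches, where slime won't interfere.

Restreak the negatives twice, repeat the PCR, and confirm that the band is gone on an S1 gel beside the parent. Check that they match the parent by fingerprinting or sequencing, because a contaminant also looks cured. Without sequence, you can screen by S1 gel alone, but it's slow and can miss the loss of one of two plasmids sharing a band. If nothing cures, try sublethal acriflavine or protoplast regeneration.

A cured clone that still makes dextran shows the plasmid isn't required. If several independent cured clones lose it while treated clones retaining the plasmid stay slimy, you have good evidence for a link, and restoring the plasmid or gene would clinch it.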